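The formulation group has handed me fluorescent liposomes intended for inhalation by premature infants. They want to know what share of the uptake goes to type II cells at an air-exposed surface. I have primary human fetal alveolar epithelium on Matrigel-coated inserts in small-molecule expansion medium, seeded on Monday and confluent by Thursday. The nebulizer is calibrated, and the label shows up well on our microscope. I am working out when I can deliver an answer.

A rushed experiment could understate the type II share simply because lifting on Thursday would leave few such cells to take anything up. They mostly arrive after confluence, and submersion favors their buildup. I will keep the surface covered for 7–14 days from seeding, preferably 14, then give it another 7–14 days in air to mature junctions and surfactant production before nebulizing. Since this schedule has little independent confirmation, I will count HTII-280+ cells on spare inserts, per nucleus and per area, and lift when the numbers flatten.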